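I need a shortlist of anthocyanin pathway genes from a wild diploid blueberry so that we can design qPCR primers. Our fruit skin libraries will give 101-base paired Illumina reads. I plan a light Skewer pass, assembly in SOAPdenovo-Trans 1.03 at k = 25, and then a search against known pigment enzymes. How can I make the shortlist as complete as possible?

Change the trimming first, because your search cannot find unassembled genes. Light trimming usually helps Trinity and Trans-ABySS slightly, but in your setup it roughly halves conserved BUSCO gene recovery relative to strict trimming.

Run Rcorrector with defaults, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if nearly a quarter of the reads disappear. On these filtered reads, also try k = 21 and multiple k-mers, where SOAPdenovo-Trans can equal or beat Trinity's completeness. Compare against Trinity with BUSCO, then search the most complete assembly for your enzymes.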